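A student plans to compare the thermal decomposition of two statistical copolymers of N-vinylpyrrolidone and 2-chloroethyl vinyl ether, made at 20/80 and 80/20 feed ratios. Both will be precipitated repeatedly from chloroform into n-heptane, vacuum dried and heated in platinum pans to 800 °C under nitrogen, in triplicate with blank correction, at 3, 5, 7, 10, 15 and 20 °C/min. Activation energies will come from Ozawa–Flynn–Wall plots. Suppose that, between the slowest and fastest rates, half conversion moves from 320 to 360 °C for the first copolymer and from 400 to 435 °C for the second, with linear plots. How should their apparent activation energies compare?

Let's start from the Ozawa–Flynn–Wall relation: E = R ln(β₂/β₁)/(1.052 Δ(1/T)). Both samples share ln(20/3) = 1.90, so we only need their shifts in reciprocal temperature. Going from 593 to 633 K gives 1.07 × 10⁻⁴ K⁻¹, while going from 673 to 708 K gives 0.73 × 10⁻⁴ K⁻¹.

Could thermal lag distort this? It stretches the shifts and lowers E, but erasing the difference would take over 10 °C of extra lag in the first sample alone, which is unlikely with a few milligrams in platinum. We might also worry about water, since pyrrolidone units are hygroscopic. However, it leaves well before decomposition, so we can define conversion from the dry plateau near 150 °C.

Finally, half conversion may involve different chemistry in each sample, with more chloroethyl side-group loss in the first. That limits mechanistic interpretation, but we can still compare apparent values.

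We therefore expect roughly 140 kJ/mol for the 20/80 copolymer and 205 kJ/mol for the 80/20 copolymer, so the pyrrolidone-rich one is about 45% higher. These values apply at half conversion, and the ratios describe the feeds, since vinyl ethers incorporate reluctantly in radical polymerisation.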